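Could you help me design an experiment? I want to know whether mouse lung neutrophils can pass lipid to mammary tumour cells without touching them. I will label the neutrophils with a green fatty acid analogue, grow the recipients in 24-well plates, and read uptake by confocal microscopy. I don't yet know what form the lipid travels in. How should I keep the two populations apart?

Think about what else your separator will stop. Anything that blocks cells may also block a cargo of unknown size, and whatever fails to arrive gets scored as nonexistent. Anatomists meet this in fish retinas, where cells under leftover eye jelly stain faintly and are missed, probably making a dense band look patchy.

Your equivalent of the jelly would be the customary 0.4 µm insert. It can miss neutrophil lipid transfer that conditioned medium reveals, and so suggest a false need for contact. Retention of large vesicles or droplets is a possible reason, though their size has only been inferred.

Use both routes from the start. Keep labelled, washed neutrophils in dye-free medium for about 24 hours, then remove them at 300 × g for five minutes. Retain any floating layer and confirm under the microscope that no donors remain. Don't filter, freeze or spin harder. Add 500 µL per well and image at 6 and 24 hours, beside inserts at a matched donor-to-recipient ratio and a final-wash control. Signal by both routes means that some carriers are small. Signal from medium alone still shows that contact is unnecessary, and makes large carriers worth pursuing.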